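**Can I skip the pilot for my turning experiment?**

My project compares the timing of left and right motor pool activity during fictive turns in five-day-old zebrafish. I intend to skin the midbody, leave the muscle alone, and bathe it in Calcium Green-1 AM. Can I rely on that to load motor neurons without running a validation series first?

**Best answer:** Yes. Midbody loading works at 4–6 days, and in more than one line, so your larvae are a case for following the recipe directly. Calcium Green-1 delivered this way gives swim-related signals. Exposing the nerves would mean two delicate dissections per fish that you don't need.

Make the stock from 50 µg of dye and 20 µL of 1:4 Pluronic F-127:DMSO. Skin the left and right midbody under anesthesia, give the muscle an hour in a 1:50 dilution, and wash thoroughly with zebrafish Ringer's. With the fish paralyzed and the anesthetic gone, acquire at 20 Hz while recording from the motor nerves.

When you write it up, attribute the familiar figures of about 85% coverage and 5% off-target cells to Rhod-2 AM, the dye used to check overlap with GFP. They haven't been shown to carry over to Calcium Green-1. Your question about timing doesn't require an exact census of either pool, so load both sides and start recording turns.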